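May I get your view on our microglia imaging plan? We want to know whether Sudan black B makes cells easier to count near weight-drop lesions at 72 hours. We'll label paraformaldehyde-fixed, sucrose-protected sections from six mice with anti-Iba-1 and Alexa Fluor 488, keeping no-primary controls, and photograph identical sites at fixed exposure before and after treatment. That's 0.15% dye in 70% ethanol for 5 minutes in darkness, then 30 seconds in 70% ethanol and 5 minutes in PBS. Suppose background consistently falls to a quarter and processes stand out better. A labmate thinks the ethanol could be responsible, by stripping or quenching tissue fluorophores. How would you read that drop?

I start with what the camera collects, which is green light from Alexa Fluor 488 plus fluorescence from fixed protein, lipofuscin-like material and injury debris. Sudan black lodges in lipid-rich material and absorbs light there, so a large drop is what I would expect from it.

If the dye did nothing, could ethanol give the same result? It would have to remove three quarters of the background in five and a half minutes. It can extract some lipids and small fluorophores, but much of the freely soluble material has already left during staining and washing, while fixation products and lipofuscin are largely crosslinked and resist extraction. Any reversible solvent quenching should disappear in PBS. With ethanol alone, I would expect the background to stay fairly close to where it began.

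I also wonder about bleaching from the first photograph, but an ordinary exposure is unlikely to cost 75%, and it would leave a dark patch confined to the imaged field. Sudan black can dim the specific label too, although uniform dimming would not make processes stand out better. The paired images will show whether any faint cells disappear.

I would read the drop as mainly Sudan black suppressing autofluorescence, with a real gain in contrast, particularly if the no-primary sections darken similarly. An adjacent section given ethanol without dye would measure the solvent's share if your labmate wants a figure, but the practical conclusion doesn't depend on it. I would go ahead and use the paired images to confirm that Iba-1-positive cell bodies are easier to count.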